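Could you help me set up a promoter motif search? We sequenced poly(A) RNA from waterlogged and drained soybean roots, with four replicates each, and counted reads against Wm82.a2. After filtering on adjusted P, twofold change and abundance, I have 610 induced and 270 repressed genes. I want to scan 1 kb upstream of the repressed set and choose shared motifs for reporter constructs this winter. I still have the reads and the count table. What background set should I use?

Use promoters of expressed, unchanged genes, but first establish which of your 270 entries represent mRNAs. Wm82.a2 lists dozens of ribosomal DNA (rDNA) segments as ordinary genes. If your waterlogged libraries retained less rRNA, these could all appear repressed and pass every filter you used. They can occupy a quarter to a third of one direction. Their upstream regions may also be pieces of the same repeat, giving you convincing motifs unrelated to waterlogging.

1. Search all annotated transcripts against soybean nuclear, plastid and mitochondrial rRNAs. Flag matches of about 90% identity or better over 100 bases, and inspect borderline cases. Protein descriptions may be blank or misleading.

2. For each library, calculate f as rRNA-matching reads divided by total reads, counting each read once. Poly(A) selection leaves some rRNA behind. Plot f by treatment and extraction batch. Relative to mRNA, flagged models should shift together by roughly the ratio of f/(1−f) between treatments.

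3. Tabulate your induced and repressed totals with and without the flagged models.

4. Delete those models from the counts, keep one entry per locus, and normalize and test again. Calculate RPKM as 10^9 × count / (length in bases × mapped non-rRNA reads), applying your abundance cutoff to the higher group's mean. Retain ribosomal protein genes as a separate category, since they produce real mRNAs.

5. Inspect surviving hits that follow f within a treatment. They may be missed rDNA or preparation effects.

6. Run the motif search on the revised set, with a background matched for GC content and expression and also cleared of rDNA.

These precautions rest on limited evidence and have not been benchmarked, so compare the motifs before and after cleaning. Order constructs only for motifs that remain enriched.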